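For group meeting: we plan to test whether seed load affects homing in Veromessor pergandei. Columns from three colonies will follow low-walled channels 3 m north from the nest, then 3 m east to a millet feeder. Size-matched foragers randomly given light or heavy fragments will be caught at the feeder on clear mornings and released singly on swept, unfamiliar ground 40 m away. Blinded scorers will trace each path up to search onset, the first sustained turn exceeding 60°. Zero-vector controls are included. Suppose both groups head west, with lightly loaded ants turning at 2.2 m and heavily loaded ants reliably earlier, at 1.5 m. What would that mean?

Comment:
We would be tempted to say that heavy loads make ants underestimate the distance home, so we should first work out where home would be. After walking 3 m north and 3 m east, an ant following an integrated vector should run southwest for about 4.2 m. Ours would be heading west, 45° off that bearing and exactly opposite the last channel leg. Even the lightly loaded group would not be running the direct home vector.

Could the release site produce that heading? Swept, unfamiliar ground removes trail odor and familiar nearby landmarks, and our zero-vector ants should expose any general westward drift away from the morning sun. Low walls and clear skies also make a missing compass unlikely. If those controls scatter, the better explanation is that these column foragers, which normally return along their trail, reverse their latest direction of travel using the sky.

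That changes what our scoring rule measures. A first turn above 60° marks search onset reasonably well in an ant running straight to its expected nest. An ant retracing our channel, however, should turn 90° south at the expected corner, and we would score that as searching too. She might also turn because she has given up on finding the trail. Both distances fall short of the 3 m leg, so neither separates these possibilities.

Could load simply alter walking? Randomization and size matching rule out different kinds of worker, but a heavy fragment might shorten strides or cause veering. Either could give an earlier turn without changing the remembered distance, and blinding would not remove that effect.

We would read the result as heavy loads shortening the run along the reversed final leg, with no demonstrated change in estimated nest distance. We are fairly confident of that much, but unsure of the mechanism. Our one change is to keep tracing beyond the first turn, since consistent southward runs would indicate an anticipated corner, while loops would indicate searching.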